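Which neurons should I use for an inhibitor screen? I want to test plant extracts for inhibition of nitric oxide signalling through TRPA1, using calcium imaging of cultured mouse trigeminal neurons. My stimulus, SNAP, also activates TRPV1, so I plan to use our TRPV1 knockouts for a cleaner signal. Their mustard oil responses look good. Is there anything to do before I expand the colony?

Best answer: Pilot SNAP in wildtype and both knockouts, comparing amplitudes and responder counts. Losing TRPV1 can almost erase TRPA1's SNAP response despite good mustard oil responses. The evidence is slim, comes from dorsal root ganglia, and is mixed across labs, so test your trigeminal cells. Weak agonists don't all suffer: lidocaine and hemin retain many responders.

Also try wildtype cells given 1 µM BCTC three minutes beforehand, and knockouts sensitized for ten minutes with 100 µM forskolin plus 50 µM m-3M3FBS. If blockade spares the missing response and sensitization restores it, TRPV1 probably supports TRPA1. I'd then screen on blocked wildtype cells.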